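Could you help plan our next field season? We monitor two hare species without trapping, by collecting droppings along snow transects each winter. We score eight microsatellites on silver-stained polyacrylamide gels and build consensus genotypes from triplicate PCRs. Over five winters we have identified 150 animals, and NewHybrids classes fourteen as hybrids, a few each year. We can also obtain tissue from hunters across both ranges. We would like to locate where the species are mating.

Start by measuring how often your panel calls a pure hare a hybrid. Score tissue from pure populations of each species, nearby and distant, on your gels. Simulate parentals, F1s, F2s and backcrosses from those genotypes and run them with your usual settings. The share of parentals miscalled, times 150, is the count expected with no crossbreeding. Unless fourteen lies above its uncertainty range, you have not established any mating to locate.

Gels read length, just as capillary instruments do, and unrelated alleles can mutate to equal lengths. Triplicate PCRs faithfully repeat those matches, and a steady error rate supplies new "hybrids" every winter. Errors can approach a tenth of pure animals, although evidence for that figure is slim.

Then compare individuals in Structure with K = 2, treating unsupported calls as undecided since it misses some true hybrids. Rerun each winter separately, with and without references, and distrust labels that flip. Finally, seek DNA good enough for thousands of SNPs from the candidates and references. Redirect fieldwork only once candidates prove genetically intermediate.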